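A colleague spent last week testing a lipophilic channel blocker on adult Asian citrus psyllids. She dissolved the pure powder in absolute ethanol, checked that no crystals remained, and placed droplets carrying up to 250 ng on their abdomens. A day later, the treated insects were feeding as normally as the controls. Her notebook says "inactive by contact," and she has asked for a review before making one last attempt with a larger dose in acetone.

The customary response to a flat result is more compound or another solvent, but that skips a simpler explanation. Her clear solution proves that the powder dissolved, without showing that it entered the insects. A lipophilic compound that seems harmless in plain ethanol can sometimes kill at a tenth of that dose once a trace of nonionic surfactant is added.

She should therefore keep her solvent and doses and include 0.01% Tween-80 throughout. To make this vehicle, she can bring 100 µL of Tween-80 to 10 mL with ethanol, then dilute that hundredfold in ethanol. A 1.25 mg/mL solution in it delivers her 250 ng in 200 nL. Every dilution and the control must contain the same surfactant level.

The benefit is documented for very few compounds, so she should run a plain ethanol series alongside, with its own control. If both controls stay below 10% mortality at 24 hours and only the surfactant series kills, her first result was a formulation failure. If neither kills, other adjuvants, acetone, larger doses or injection become reasonable. For now, her notebook should read "no effect in ethanol alone."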